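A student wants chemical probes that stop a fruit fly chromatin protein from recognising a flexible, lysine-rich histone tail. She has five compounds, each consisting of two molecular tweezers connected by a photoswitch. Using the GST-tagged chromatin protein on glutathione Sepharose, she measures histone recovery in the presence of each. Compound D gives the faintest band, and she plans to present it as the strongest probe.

Question 1: Why is her conclusion premature?

Answer: Linked tweezers can bind the resin itself, masking their inhibition, so D may simply adsorb least. She should combine each compound with histone and bait-free beads. Persistent yellow colour or increased histone retention discredits the assay for that compound, whose potency remains unknown.

Question 2: What should she measure instead?

Answer: She should record the anisotropy of 50 nM dye-labelled tail peptide as chromatin protein is titrated in. She repeats this with peptide preincubated with each probe at a common concentration near 20 µM, holding peptide and probe constant throughout. Probe precedes protein because an established tight complex may not yield.

Question 3: How does she decide between probes?

Answer: She fits quadratic binding curves and calculates KD(with probe)/KD(without). The greatest reproducible ratio wins, once quenching artefacts and aggregation are excluded. Overlapping, poorly bounded estimates count as ties. The method rests on little evidence, so she should confirm with whole histone, using beads only where the control was clean.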